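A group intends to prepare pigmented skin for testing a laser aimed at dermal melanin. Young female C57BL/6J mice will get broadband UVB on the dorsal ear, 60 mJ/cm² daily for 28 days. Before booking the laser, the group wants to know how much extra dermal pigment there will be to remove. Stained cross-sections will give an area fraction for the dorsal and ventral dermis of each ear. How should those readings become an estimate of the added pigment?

Begin with what each reading contains. Let D and V be the mean dorsal and ventral dermal values without UVB. Under this regimen the dorsal value rises to D + r, while the shaded ventral value falls to V − f. The laser's intended target is r.

Subtracting within an irradiated ear gives

(D + r) − (V − f) = (D − V) + r + f.

Untreated faces are similar, so the bracket nearly vanishes, leaving r + f. The apparent target is too large by the whole ventral fall.

Isolating r requires D, which must come from matched, unirradiated mice given the same depilation and anaesthesia. Stain both groups together and score dermis apart from epidermis on each face. Irradiated dorsal minus control dorsal gives r, and control ventral minus irradiated ventral gives f.

The difference between groups in two-face totals is r − f. Expect no detectable change in this dermal total, though noise could hide a real rise. Take r as the excess available for treatment, and judge clearance against the dorsal dermis of unirradiated mice.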